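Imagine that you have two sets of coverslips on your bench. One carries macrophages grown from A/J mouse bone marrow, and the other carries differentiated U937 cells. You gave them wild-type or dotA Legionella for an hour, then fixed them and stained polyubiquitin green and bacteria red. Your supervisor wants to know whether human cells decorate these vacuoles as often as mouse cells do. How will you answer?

Ordinary counting will probably work. In both hosts, something like 55–80% of wild-type vacuoles usually show rings. But your antibody also binds cytosolic polyubiquitin, and you cannot count a ring that is lost in the glow. Some labs report that trouble in U937 cells and others don't. For fly Kc167 cells, it remains unconfirmed.

So look at your own intact cells. Can you tell wild type from dotA? Then count. If glowing cytosol prevents it, break both cell types gently, pellet the nuclei, and stain vacuoles from the supernatant.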